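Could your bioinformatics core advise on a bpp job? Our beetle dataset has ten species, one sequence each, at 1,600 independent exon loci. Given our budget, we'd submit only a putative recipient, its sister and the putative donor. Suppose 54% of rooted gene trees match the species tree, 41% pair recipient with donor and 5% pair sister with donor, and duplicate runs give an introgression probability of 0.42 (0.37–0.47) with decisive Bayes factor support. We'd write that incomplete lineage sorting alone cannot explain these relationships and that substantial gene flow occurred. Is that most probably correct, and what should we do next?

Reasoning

Under incomplete lineage sorting alone, the two discordant topologies should be about equally frequent. Here they would number roughly 656 and 80 among 1,600 independent loci, far beyond sampling noise. Random gene tree error would tend to even those counts out, and choosing the other common topology as the species tree would still leave a large imbalance.

I next consider what trimming to three species does besides saving money. It removes the outgroups, so bpp's default clock has to locate the root. A fast-evolving sister could then look artificially distant, pulling recipient and donor together, and duplicate runs would reproduce that bias. But gene trees rooted with outgroups from the full dataset do not rely on a clock. For long-branch attraction to produce 41% against 5% in those trees, I would need severe rate differences and saturation, and nothing described suggests that. Using exons brings in purifying selection, which alters rates and effective population sizes but should not favour one discordant topology this strongly.

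The numbers also fit together. If each parental history contributes about 5% to each of its discordant topologies, the excesses are 49 and 36 percentage points, implying a minor contribution near 0.42. One sequence per species limits estimates of population size and direction, but is adequate for detecting exchange between nonsister lineages. Trimming does leave the source uncertain, since gene flow into the sister from an unsampled, more distant lineage can give a similar pattern. That would still be gene flow, however, and the proposed sentence names no donor.

I think the statement is most probably correct, and I would go ahead with the three-species job. I would just confirm that the topology counts come from outgroup-rooted trees, and report 0.42 as conditional on the assumed donor and direction.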